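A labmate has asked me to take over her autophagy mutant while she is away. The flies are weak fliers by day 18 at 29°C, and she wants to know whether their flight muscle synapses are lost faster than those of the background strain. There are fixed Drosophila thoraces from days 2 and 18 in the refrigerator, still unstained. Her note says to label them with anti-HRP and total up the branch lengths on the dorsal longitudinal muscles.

Branches visible with HRP often persist or lengthen in aging poor fliers while their synapses decay, so length alone could falsely reassure us. I'll add Synapsin and dPak antibodies, image matched volumes, and locate boutons purely by HRP. For each marker, my readout will be 100 × positive boutons / all boutons, thresholded on young controls. If that falls more with age than in the background strain, it supports a maintenance defect, however long the branches are. Length varies between lines, so I'll test it in both directions.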